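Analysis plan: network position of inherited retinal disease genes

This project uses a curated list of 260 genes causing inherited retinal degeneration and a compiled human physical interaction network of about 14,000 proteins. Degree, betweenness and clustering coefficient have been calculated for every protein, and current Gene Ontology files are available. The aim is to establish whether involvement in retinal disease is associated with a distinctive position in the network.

The primary comparison will use non-disease genes with the same functional composition. Retinal genes concentrate in processes such as ciliary transport and light perception, and processes differ in topology. Uniform sampling mixes these differences with any disease association, and neither degree matching nor systematic interaction data separates them.

1. We will take biological process annotations with their ancestor terms, discarding electronic annotations and, to prevent circularity, those inferred from physical interactions.
2. We will retain terms covering at least n genes whose children each cover fewer, starting at n = 500 and adjusting to obtain several dozen.
3. Only annotated network genes will be analysed. The control pool will exclude retinal and related disease genes.
4. We will draw a random set S as large as the retained disease set D and calculate Σₜ(Dₜ − Sₜ)², using gene counts for each term t.
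5. We will propose exchanging a random member of S for a random pool gene outside it, accepting only decreases. This handles genes with multiple annotations, which defeat term-by-term sampling. Runs will end at zero or 100,000 proposals, with a plateau confirmed.
6. Independent restarts will supply 1,000 matched sets. We will also draw 1,000 unmatched sets from the same pool.
7. Matched sets must have much smaller distances and reproduce the disease genes' mean number of terms. We will inspect overlap, because near-identical sets make an unreliable null, and repeat with finer terms.
8. We will plot disease quantiles against both controls across the interquartile range. At each quartile, p will be the fraction of control sets at least as extreme.

Both comparisons will be reported. A difference that vanishes is consistent with functional composition, while one that persists exceeds annotated function without proving causation. Support for this approach comes from broad disease sets, so the retinal outcome cannot be assumed. Unannotated genes and gene-specific study bias remain unaddressed.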